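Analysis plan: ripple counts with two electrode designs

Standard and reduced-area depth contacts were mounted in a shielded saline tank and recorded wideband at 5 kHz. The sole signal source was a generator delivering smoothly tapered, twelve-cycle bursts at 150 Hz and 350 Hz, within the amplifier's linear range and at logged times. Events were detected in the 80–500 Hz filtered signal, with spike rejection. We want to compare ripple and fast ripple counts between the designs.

Events will be classified directly from the filtered signal. That practice misleads when a recording contains brief oscillations just below the passband, as brain recordings often do. Their spectra extend past 80 Hz, so they are detected and mistaken for ripples unless their peaks are sought in unfiltered data over a wider range. In this tank, however, the only bursts are at 150 and 350 Hz. Both lie comfortably inside the band, and there is no slower source to leak in. Filtering leaves their peaks in place, so a separate gamma analysis is unnecessary.

We will take the largest spectral peak between 80 and 500 Hz for each detection, calling it a ripple below 250 Hz and a fast ripple otherwise. Detections will be matched to the generator log, with unmatched ones listed as false positives. For each contact and burst frequency, we will report the count and the proportion of delivered bursts recovered. The designs will be compared on those proportions, with confidence intervals and the contact as the unit of replication.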